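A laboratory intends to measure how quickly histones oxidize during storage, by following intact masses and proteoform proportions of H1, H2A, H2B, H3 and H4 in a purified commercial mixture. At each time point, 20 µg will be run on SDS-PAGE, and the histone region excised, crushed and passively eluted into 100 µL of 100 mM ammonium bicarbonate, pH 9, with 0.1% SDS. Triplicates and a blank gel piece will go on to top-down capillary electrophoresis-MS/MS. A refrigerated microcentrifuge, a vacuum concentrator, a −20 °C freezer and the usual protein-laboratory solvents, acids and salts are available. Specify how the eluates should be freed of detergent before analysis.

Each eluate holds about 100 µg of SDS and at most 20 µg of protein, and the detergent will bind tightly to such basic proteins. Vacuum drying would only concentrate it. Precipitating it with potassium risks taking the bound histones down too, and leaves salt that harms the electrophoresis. That leaves precipitating the protein, but which method preserves both masses and proportions? Acetone can condense at pH 9 into products that may modify protein, which would imitate new proteoforms. Acid should suppress that chemistry, although I cannot predict from principles how each histone would be recovered.

Limited experimental evidence favours trichloroacetic acid (TCA). Acetone added to these basic eluates can give +98 Da satellites and leave H1 undetectable, however cold the tube, and methanol-chloroform-water can lose some histones badly. About 25% TCA, an empirical figure, can keep all five.

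I would add 33 µL of 100% (w/v) TCA dropwise per 100 µL, hold on ice for 30 minutes, and spin at 10,000 g for 10 minutes at 4 °C. Wash the now acidic pellet twice with 500 µL of ice-cold acetone, with five-minute spins at 16,000 g. Air-dry, dissolve in 100 µL of water, dry under vacuum and take up in 50 mM ammonium acetate, pH 9. First run one sample beside the unprocessed mixture, checking that H1 and H4 survive and that preparation adds neither satellites nor oxidation.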